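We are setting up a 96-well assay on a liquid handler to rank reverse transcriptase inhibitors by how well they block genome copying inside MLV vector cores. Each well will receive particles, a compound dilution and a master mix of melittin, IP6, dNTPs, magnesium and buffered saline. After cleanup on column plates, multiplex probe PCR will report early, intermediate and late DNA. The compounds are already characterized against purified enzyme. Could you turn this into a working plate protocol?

Your master mix needs one major addition, which is ATP at a final 6.7 mM. Purified enzyme manages without ribonucleotides, but permeabilized MLV makes very little long DNA without them. Your uninhibited wells would sit near background for late products, leaving little range for a dose-response curve.

You may swap in 6.7 mM CTP. Do not swap in GTP or UTP, or rely on extra IP6. These keep cores intact while leaving synthesis poor.

1. Prepare the 2x reservoir with neutralized nucleotides. It should hold 13.4 mM ATP, 50 mM Tris (pH 7.4), 150 mM NaCl, 6.6 mM MgCl₂, 80 µM IP6 and 12.5 µg/mL melittin, plus dATP, dCTP, dGTP and dTTP at 104, 120, 92 and 160 µM respectively. Having more nucleotide than magnesium is acceptable here, so test any correction before adopting it.
2. Clear plasmid from the pooled particles with DNase, then inactivate it.
3. Dispense 2 µL of aqueous compound dilution, 8 µL of particles and 10 µL of mix per well, keeping solvent constant.
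4. Reserve wells for vehicle, for AZT triphosphate, and for leaving out ATP, IP6, melittin or dNTPs one at a time. All the other controls should fall well below vehicle.
5. Seal the plate and hold it at 37 °C for 10 hours. Check the kinetics before stretching this to suit the robot's schedule, because early and intermediate DNA can peak and then drop.
6. Purify on your column plates and quantify the three targets relative to vehicle. Verify a product of about 1.5 kb in vehicle wells by endpoint PCR.
7. If the signal needs tuning, explore 40–80 µM IP6 and roughly 3–12.5 µg/mL melittin, selecting on DNA output.

Run the controls as a pilot first. The ribonucleotide effect is unexplained and documented in only one MLV buffer, so repeat the ATP omission whenever you raise dNTPs or alter free magnesium.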